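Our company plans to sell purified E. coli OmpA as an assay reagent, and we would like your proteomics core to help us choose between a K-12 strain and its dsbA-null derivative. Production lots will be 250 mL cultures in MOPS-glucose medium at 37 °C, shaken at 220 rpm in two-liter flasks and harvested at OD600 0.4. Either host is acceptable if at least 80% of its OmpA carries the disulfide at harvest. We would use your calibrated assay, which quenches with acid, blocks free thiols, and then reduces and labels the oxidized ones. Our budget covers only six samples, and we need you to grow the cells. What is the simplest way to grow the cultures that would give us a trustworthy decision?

What sets the oxidized fraction at harvest? It reflects how quickly disulfides form relative to how quickly growth supplies new, reduced OmpA. With DsbA, oxidation easily keeps pace. Without it, oxidation depends on slower routes involving oxygen, trace metals and small oxidants, so the mutant's result can depend heavily on culture conditions.

Could I use LB or overnight cultures? LB contains cystine, which can oxidize periplasmic thiols, and stationary phase lets oxidation catch up as synthesis slows. Either could pass a mutant that would fail in production.

Could I keep your medium and harvest density but use tubes or small flasks? That is tempting, since the assay needs little material and oxygen demand at OD600 0.4 is modest. However, equal shaking speed does not give equal oxygen transfer. Respiration saturates at low dissolved oxygen, while chemical thiol oxidation need not, so even matching growth curves would not establish matching oxidation. I cannot exclude a shift across 80%, and full-sized flasks remove that risk for little extra work.

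Could oxidation after harvest mislead me? Your chosen assay is calibrated, quenches with acid and blocks free thiols, which addresses that provided the cells are not left waiting.

Should I spend all six samples on the mutant? The parent will very probably pass, but it is both the positive control and the likely production host, so it merits replication.

I would grow three independent cultures per strain exactly as in production: 250 mL of MOPS-glucose in two-liter flasks at 37 °C and 220 rpm, sampled directly into acid at OD600 0.4. Accept a host only if all three clear 80% by more than the assay uncertainty. I am highly confident the parent will pass and moderately confident the mutant will fall short.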